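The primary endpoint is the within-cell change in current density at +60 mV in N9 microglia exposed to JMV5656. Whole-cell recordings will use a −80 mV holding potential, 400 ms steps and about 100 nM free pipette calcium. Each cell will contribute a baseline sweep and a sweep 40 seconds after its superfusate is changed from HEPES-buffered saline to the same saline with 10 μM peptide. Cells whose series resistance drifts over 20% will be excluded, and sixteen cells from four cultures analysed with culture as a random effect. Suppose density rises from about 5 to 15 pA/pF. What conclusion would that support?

I'll follow the charge from the membrane to the final number. In a cell of roughly 20 pF, this rise means going from about 100 to 300 pA. That current could be potassium leaving, chloride entering, or ions bypassing the membrane through a failing seal. The series resistance criterion wouldn't catch the last route. However, an extra 200 pA of linear leak at +60 mV would also produce roughly 270 pA of inward current at −80 mV. That would be obvious in the holding current, and is unlikely to recur on cue across sixteen cells.

Next I wonder whether real channels could open without the peptide. Dialysis, swelling or a change in flow can all recruit microglial currents, and a before-and-after comparison includes those effects. They would have to triple the current within 40 seconds, though. With the same saline, continuous superfusion and near-resting pipette calcium, that seems unlikely once the cell has settled after break-in. A few saline-to-saline switches would measure their contribution directly.

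Then I ask what gets left behind. Some peptide may stick to the tubing, calcium buffering may blunt the response, and a single sweep may miss its peak. At roughly 10 MΩ, the pipette also takes about 3 mV from the command voltage. These losses tend to shrink the effect and wouldn't create it. Finally, dividing both sweeps by the same capacitance cannot manufacture a rise.

I would conclude that 10 μM JMV5656 acutely increases net outward current at +60 mV in N9 cells, by about 10 pA/pF or threefold at 40 seconds, provided the interval across cultures excludes zero. A calcium-activated potassium current is a plausible explanation, but naming the ion, channel or receptor would require reversal potentials, blockers and stronger calcium chelation.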